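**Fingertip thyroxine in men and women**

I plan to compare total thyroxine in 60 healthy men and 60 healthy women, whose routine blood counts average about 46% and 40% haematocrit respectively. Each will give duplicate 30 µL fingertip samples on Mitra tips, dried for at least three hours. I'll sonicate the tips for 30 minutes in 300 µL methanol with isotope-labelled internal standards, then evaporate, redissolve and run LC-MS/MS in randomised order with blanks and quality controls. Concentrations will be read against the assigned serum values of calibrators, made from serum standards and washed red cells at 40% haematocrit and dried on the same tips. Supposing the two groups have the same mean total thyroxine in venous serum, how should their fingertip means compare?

I'll start with where the thyroxine sits. Almost all of it is bound to plasma proteins, namely thyroxine-binding globulin, transthyretin and albumin, with very little in red cells. A Mitra tip takes up a fixed volume of whole blood largely regardless of haematocrit, but that doesn't fix the volume of plasma it contains.

At 40% haematocrit, 30 µL of blood holds 18 µL of plasma, which matches the calibrators, so the women should read about right. At 46%, it holds only 16.2 µL. The calibration treats that as though it were 18 µL, so the men should read 54/60, or 90%, of their serum value. The internal standard can't correct this, because the missing thyroxine was never collected. Is that large enough to matter? If I assume a between-person variation of roughly 15–20%, the standard error of the difference with 60 per group is about 3%, so a 10% gap would probably look like a real sex difference.

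I also wonder whether extra red cells could trap hormone in the dried tip and reduce extraction, which an internal standard added in the methanol wouldn't fully track. Over six haematocrit points, with sonication, I'd expect that to be a smaller effect, and it would most likely widen the gap. To cancel it, recovery would have to be about 11% better in the men's samples, which is implausible.

So I expect the men's fingertip mean to be about 10% lower than the women's despite equal serum means, for example 90 against 100 nmol/L. I would multiply each result by 0.60/(1 − haematocrit), using that person's own haematocrit as a fraction, and check the correction against paired venous serum in a subset before interpreting any remaining difference.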